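Overlapping colours in a fibre made from two dyed peptides are easily read as the peptides' own tendency to mix. Yet exchanging the dyes can change the overlap, probably because each disturbs assembly differently. Imaging more fibres cannot remove that bias.

Similarly, a fluorescent tag slightly weakens the worm protein LIN-28 without changing its abundance. Deleting elements that restrain its production then appears harmless, although the same deletion delays development in untagged worms. In each case, labelling changes the behaviour being measured.

**Worked case**

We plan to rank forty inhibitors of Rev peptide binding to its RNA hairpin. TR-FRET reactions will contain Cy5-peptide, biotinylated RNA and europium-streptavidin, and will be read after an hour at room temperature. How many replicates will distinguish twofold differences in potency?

A modified partner again represents the native one, and any contacts that it adds will recur in every replicate. Streptavidin, like the dyes, could alter association, leaving an inhibitor looking as ineffective as the worm deletion. For Rev this is a suspicion. For Tat-TAR, streptavidin on either partner produces intense, mostly nonspecific signal, so the swap that exposes dye bias is insufficient. FLAG detection with short RNA is fainter but displaceable.

Select the format before counting replicates. Require labelled binding-site mutants to approach background, and unlabelled wild types, but not mutants, to compete. Failing that, test 50 nM each of FLAG-peptide and short Cy5-RNA with 2.5 nM europium anti-FLAG. Estimate replication from repeated dose curves in the format that passes.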